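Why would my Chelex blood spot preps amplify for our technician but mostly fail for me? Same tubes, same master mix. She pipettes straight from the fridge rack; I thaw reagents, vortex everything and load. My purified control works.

My best bet is that you're vortexing the Chelex beads back into suspension and carrying some into the PCR. They bind the magnesium the polymerase needs, and vortexing also stirs up heme-rich debris. Her tubes have settled in the fridge, so she takes clear supernatant. Your purified control has no beads, which explains why it works.

Keep mixing your thawed reagents, but spin the preps at about 12,000 × g for 2 to 3 minutes and take 1 to 2 µL from the top of the liquid. Check the tip for beads before dispensing.

To confirm, take a few preps that worked for her and load each twice, once after spinning and once straight after vortexing. If only the spun versions amplify, you have your answer.

If the spun ones fail too, check whether you load more template than she does, since blood extracts quickly become inhibitory. Try 1:5 and 1:10 dilutions, and add BSA to about 0.4 µg/µL if needed. Should that not help, set up side by side with her from the same reagent aliquots to spot the difference.

For future preps, move the supernatant to a fresh tube after the final spin, leaving the last 20 µL or so behind. Then it won't matter who vortexes it.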